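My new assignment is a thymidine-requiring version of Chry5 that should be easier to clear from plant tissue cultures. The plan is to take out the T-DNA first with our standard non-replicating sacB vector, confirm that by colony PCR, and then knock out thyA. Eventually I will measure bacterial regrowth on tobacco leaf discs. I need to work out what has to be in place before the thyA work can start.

A sucrose survivor can carry the deletion only if its ancestor recombined with the donor. At the Chry5 T-DNA, suicide donors can give no detectable crossovers, so I could genotype hundreds of survivors and still have no starting strain. More sucrose would not help.

I will therefore look for integrants by junction PCR and finish normally if they appear. At a stall, I will plate the donor transformation beside no-DNA cells and cells given a replicating plasmid with the same resistance. A growing blank means changing markers, while few replicating transformants means fixing delivery.

Good controls without integrants send me to a marked replicating donor, which is a workable route in this strain. I need a pVS1 backbone free of T-DNA borders, carrying sacB and a red chromoprotein. Its 1-kb arms will match the regions beyond the outermost borders and enclose spectinomycin resistance plus GFP, together bracketed by FRT sites in direct repeat.

After checking that untransformed cells are spectinomycin-sensitive, I will electroporate and select at 100 µg/mL for three days at 28°C. About eight colonies each get their own overnight culture without antibiotics, followed by plating on M9 with spectinomycin and 10% sucrose. Survivors may still hold the backbone, so I must wait for color and restreak only those that are green without red. PCR from outside both arms will confirm replacement.

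An unstable Flp plasmid then removes the cassette, leaving one FRT scar. I will confirm excision by PCR and loss of green, grow without antibiotics, and verify that the Flp plasmid has gone too. Last come genome sequencing, a test for loss of gall formation with the parent as positive control, and a separate reporter test of delivery to plants.

None of this shows that thyA will resist ordinary exchange. I will start that deletion conventionally, once the disarmed strain passes these checks.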